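Dear student,

Someone counting RNA in living cells would naturally assume that a fluorescent beacon merely lights it up. Yet beacons bound to an engineered transcript can raise its abundance, probably by stabilising it. A second counting method agrees, because it counts the same swollen pool. Whatever binds a working molecule may change its fate.

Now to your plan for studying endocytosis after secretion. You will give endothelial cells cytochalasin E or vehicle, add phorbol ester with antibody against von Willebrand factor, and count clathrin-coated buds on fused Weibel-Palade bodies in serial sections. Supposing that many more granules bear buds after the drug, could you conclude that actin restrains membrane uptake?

You too have a probe gripping its target during the process, so your count may describe an altered cell. The antibody is your beacon, and the cargo it traps is your transcript. Buds could pile up because they detach slowly, and you would mistake a queue for faster uptake.

Unlike the beacon, this probe does little alone. Cytochalasin alone holds granules open for minutes without increasing fusion between them. Together they make about half of events cumulative, probably because trapped cargo stalls clathrin-mediated retrieval. Where such fusion is marked, most granules bear buds, against a usual quarter.

Please add drug and vehicle arms stimulated without antibody. Label them after fixation, unpermeabilised, with antibody and 10 nm gold. Count buds and granule contacts in all four arms, and judge actin's contribution from the antibody-free pair, without equating bud number with uptake rate.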